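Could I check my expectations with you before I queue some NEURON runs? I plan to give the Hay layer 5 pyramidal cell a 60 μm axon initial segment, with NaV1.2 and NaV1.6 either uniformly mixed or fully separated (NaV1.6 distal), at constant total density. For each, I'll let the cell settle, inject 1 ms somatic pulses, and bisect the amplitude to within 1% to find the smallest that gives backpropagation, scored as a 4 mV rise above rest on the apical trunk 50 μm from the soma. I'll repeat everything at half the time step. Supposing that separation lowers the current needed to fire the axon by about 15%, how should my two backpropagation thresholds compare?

What stops me is the 4 mV criterion only 50 μm from the soma. That stretch of thick apical trunk is tightly coupled to the soma, so it will follow the injected pulse whether or not the axon fires. Could passive spread alone reach 4 mV? The soma needs to rise by roughly 20 mV or more to trigger a spike, and even with a 1 ms pulse, most of that depolarisation will reach your recording site. You'll therefore cross 4 mV at a small fraction of the firing current, perhaps a fifth to a third.

That means the bisection will converge on a subthreshold response, set mainly by capacitance and cable properties. Sodium channels in the initial segment are barely activated a few millivolts above rest, so rearranging them will hardly matter. I'd expect your two thresholds to be essentially identical, probably within your 1% tolerance, despite the real 15% difference in firing current. Halving the time step will just reproduce the same misleading agreement.

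Before queuing, I'd change the criterion to require an axonal spike followed by a spike-sized dendritic response, say a crossing of −20 mV at your present site, and record a few hundred micrometres out to confirm that it travels. Look at the traces just above and below each threshold. If every axonal spike invades the trunk, the separated arrangement should then come out about 15% lower.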